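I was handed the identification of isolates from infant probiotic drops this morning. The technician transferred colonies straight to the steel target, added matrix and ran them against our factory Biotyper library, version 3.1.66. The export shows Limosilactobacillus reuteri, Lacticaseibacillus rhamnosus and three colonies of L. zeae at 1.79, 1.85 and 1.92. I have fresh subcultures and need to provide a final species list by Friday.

In this library, directly spotted probiotic colonies matching L. zeae at 1.7–2.0 are usually L. rhamnosus. I would have guessed the closer relative, L. casei, but having thirteen reference spectra does not guarantee that L. rhamnosus matches itself. I will therefore start with L. rhamnosus PCR, using primers that exclude L. zeae and L. casei. Those two and L. paracasei will be my negative controls, with known L. rhamnosus as the positive. Support for this pattern is limited, so I will rename the three only when an independent assay agrees.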